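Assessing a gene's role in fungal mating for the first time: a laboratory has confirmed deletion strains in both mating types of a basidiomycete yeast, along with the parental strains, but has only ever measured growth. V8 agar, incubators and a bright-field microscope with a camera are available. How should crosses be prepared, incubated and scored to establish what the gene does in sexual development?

Compare wild type × wild type, mutant × wild type in both orientations, and mutant × mutant, since some defects appear only when both parents lack the gene. Spot each strain alone as well. These conditions assume Cryptococcus or a close relative.

Use 5% V8 juice, 0.5 g/L KH2PO4 and 4% agar, at pH 5 for C. neoformans or pH 7 for C. deneoformans. Grow strains overnight in YPD, wash in water and adjust to an OD600 of 1. Mix partners equally and spot 5 µL, with a wild type cross on every plate. Incubate in darkness at 22 to 25°C. Keep plates dry and unsealed, because moisture and accumulated CO2 inhibit mating.

Photograph spot edges at days 3, 7, 14 and 21, using three independent cultures. Score blind for fringe width, basidia and spore chains, allowing for any growth defect you have measured. Losing a repressor can give early filaments yet a thin late fringe. This may not hold in your strains, so check by spreading equally diluted mixtures on V8 coated slides, protected from drying. Score onset and filaments in the sparse interior at roughly 8, 18 and 44 hours, adjusting to wild type's pace.

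Later, fewer interior filaments suggest a defect in signalling, fusion or hyphal growth, while earlier, extra ones suggest a repressor. Bare basidia suggest failed meiosis or sporulation. To test fusion, mate differently marked strains for 24 hours and plate on double selection, alongside marked controls. Confirm phenotypes by complementation or independent deletions.

Try the parents first, as V8 batches vary. If they barely filament within two weeks, switch to Murashige and Skoog agar.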